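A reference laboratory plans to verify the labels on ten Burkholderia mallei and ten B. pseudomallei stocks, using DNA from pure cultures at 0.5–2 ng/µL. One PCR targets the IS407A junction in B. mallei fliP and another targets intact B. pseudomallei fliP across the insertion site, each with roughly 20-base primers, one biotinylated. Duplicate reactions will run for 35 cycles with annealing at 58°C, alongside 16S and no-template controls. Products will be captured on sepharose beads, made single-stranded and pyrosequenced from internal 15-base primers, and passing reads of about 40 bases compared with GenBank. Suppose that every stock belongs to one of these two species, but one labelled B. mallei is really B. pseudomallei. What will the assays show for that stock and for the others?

Let's imagine that we finish with a wrong identity even though every 16S reaction worked and every blank stayed clean. Those controls tell us that the DNA amplifies and the reagents are uncontaminated, but they cannot tell us that the fliP primers amplified the intended target.

We might first suspect a relative such as B. cepacia. At up to 88% identity, a 20-base primer would average roughly two or three mismatches, so some priming at 58°C is conceivable. But that organism would have to be in the tube, and we have pure cultures of only our two species. Even if it were there, a 40-base read would be expected to differ at roughly five positions. This could matter for unknown specimens, but it does not matter for these stocks.

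Next we ask whether B. mallei could give the intact-gene product, since it retains fliP sequence on both sides of the disruption. Those primer sites are now separated by at least an insertion element of over a kilobase, so they cannot yield the normal short amplicon. Conversely, B. pseudomallei can carry IS407A elsewhere, but the junction PCR needs it next to fliP in the correct orientation. A stray copy will not do, and sequencing from an internal primer further checks the product. We would need an unusual rearrangement at this very locus to be misled, which is unlikely among twenty stocks.

So we expect the mislabelled stock to be 16S positive, negative for the IS407A junction and positive for intact fliP, with a read matching B. pseudomallei. The ten correctly labelled B. pseudomallei stocks will show the same pattern. The nine true B. mallei stocks will give the junction product and its matching sequence, without the short intact-gene product. We should finish with nine B. mallei and eleven B. pseudomallei, with the wrong label clearly identified.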